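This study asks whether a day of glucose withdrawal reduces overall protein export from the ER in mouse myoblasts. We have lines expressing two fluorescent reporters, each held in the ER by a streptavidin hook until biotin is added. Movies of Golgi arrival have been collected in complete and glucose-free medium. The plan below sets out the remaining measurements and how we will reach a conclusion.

**Decision rule.** We will conclude that export is generally reduced only if biotin-released, disaggregation-released and endogenous cargoes all slow. Our existing reporters count as one line of evidence, because impaired biotin entry or unhooking would delay both. A delay confined to them will be reported as specific to those cargoes or that assay.

**Added measurements.** We will release a self-aggregating FKBP cargo with 50 µM of its ligand, SLF. We will also follow ERGIC-53, SNAP-tagged at its native locus, which requires no release. Every assay will cover 0, 2 and 24 hours of withdrawal, since early slowing may resolve even while hooked reporters remain late. Triggers will be diluted in matching medium.

**Estimation.** Marker-defined Golgi intensity, sampled each minute and normalised between baseline and maximum, will be fitted to 1 − exp(−kt). For ERGIC-53, frames a few seconds apart will give the initial intensity slopes of new peripheral puncta, an indirect measure because it recycles. Each assay will receive its own treated-to-fed ratio and confidence interval, starting from roughly 20 cells per condition and three independent experiments.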